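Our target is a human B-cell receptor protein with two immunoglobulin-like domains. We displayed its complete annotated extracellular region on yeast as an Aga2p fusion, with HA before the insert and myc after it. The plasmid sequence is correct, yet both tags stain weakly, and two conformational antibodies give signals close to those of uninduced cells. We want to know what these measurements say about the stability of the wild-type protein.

Let D be the number of fusions on the surface, L the full-length fraction, and F the correctly folded fraction. Above background, HA scales roughly with D, myc with D × L, and antibody binding with D × F.

Truncation lowers L and spares HA, so two dim tags implicate D. But D depends on the entire fusion passing through secretion. An exposed hydrophobic segment probably causes aggregation and retention, lowering every signal, and it can lower F too. Annotated ectodomains can contain such a segment next to the membrane, and a retained native signal peptide is similarly harmful. One construct therefore cannot separate bad boundaries from an unstable fold.

So vary the boundaries alone. Remove hydrophobic ends outside the fold, keeping structural cysteines and epitopes. In three independent inductions, calculate for each stain R = untrimmed geometric mean / trimmed geometric mean. Both tag ratios well below one indicate poorer display, and a still lower antibody ratio suggests poorer folding. Weak binding that persists after trimming points toward instability. This reasoning rests on one protein, so measure R for each target.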